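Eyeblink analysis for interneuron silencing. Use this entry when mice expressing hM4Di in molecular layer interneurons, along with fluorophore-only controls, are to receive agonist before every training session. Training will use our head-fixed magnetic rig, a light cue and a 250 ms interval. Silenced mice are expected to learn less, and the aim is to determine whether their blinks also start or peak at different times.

Ordinarily, every closure above 0.1 is timed, but anecdotally this includes random twitches, which might make weak learners look mistimed.

1. Plot amplitude against latency to separate size from timing.
2. Fit latency both with and without trial amplitude, because adjusting could bury real deficits.
3. Run the unchanged detector on stimulus-free stretches not prescreened for stillness. Dividing this rate by the cued rate estimates the false share.
4. Keep the unadjusted fit if both agree or false detections are rare. If silenced mice have the larger share and adjustment narrows the gap, report both, adjusted first.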